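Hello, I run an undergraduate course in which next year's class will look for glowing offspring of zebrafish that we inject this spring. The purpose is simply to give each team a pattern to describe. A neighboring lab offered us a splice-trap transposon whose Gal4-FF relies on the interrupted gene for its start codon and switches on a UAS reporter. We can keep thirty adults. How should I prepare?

Get a Gal4-VP16 version first, or your class may have nothing to describe. Gal4-FF is attenuated, and as a fusion made at natural levels it probably stays below detection. It offers little known safety benefit here, since Gal4-VP16 traps have appeared healthy. Experience is limited to one backbone, so compare the two before rearing anything. Inject roughly 25 pg of each plasmid with and without 25 pg of transposase mRNA, then photograph three-day embryos at matching exposures. Controls should be dark. Unless Gal4-FF is equally bright, raise only the brightest 20–30% of the Gal4-VP16 embryos.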